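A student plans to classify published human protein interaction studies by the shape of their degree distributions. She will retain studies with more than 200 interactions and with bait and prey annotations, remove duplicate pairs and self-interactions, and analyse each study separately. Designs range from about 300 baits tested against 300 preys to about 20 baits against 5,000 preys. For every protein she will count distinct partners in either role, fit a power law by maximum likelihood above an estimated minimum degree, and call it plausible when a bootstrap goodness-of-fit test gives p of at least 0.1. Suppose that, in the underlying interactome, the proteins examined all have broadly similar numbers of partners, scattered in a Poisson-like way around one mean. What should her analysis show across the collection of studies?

A protein's observed degree depends on how many partners it was tested against. With 300 baits and 300 preys, opportunities are similar, so degrees should remain roughly Poisson. With 20 baits and 5,000 preys, each bait has 250 times the opportunities of a prey. At an illustrative detection probability of 0.005 per pair, there would be 500 interactions, with baits averaging 25 partners and nearly all detected preys having one. Pooling roles thus creates a mass of low degrees and a few apparent hubs from entirely similar proteins.

This mixture is not a true power law, and a clear gap between the groups can cause rejection. However, estimating the minimum degree lets the fit discard most of the data. A tail of ten or twenty baits gives the test little power, so p can readily exceed 0.1. Even a balanced study can pass when only its last few degree values are fitted with a steep exponent.

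Her analysis should therefore show a mixture of classifications, probably including an appreciable number of plausible power laws, despite there being none in the underlying interactome. Hub-dominated shapes will concentrate in asymmetric designs, although the exact pass rates require simulation. She should simulate each study's bait and prey numbers under the Poisson assumption, analyse bait and prey degrees separately, and report tail size, exponent and comparisons with alternative distributions. Otherwise the classification will largely reflect study design and test power.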